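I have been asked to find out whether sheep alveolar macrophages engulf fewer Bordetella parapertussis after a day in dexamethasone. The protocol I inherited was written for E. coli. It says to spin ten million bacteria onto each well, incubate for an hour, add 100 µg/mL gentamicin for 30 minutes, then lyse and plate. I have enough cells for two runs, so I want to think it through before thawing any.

That dose was chosen for an enteric organism. The related B. bronchiseptica can need 1 mg/mL to die within half an hour, and if only 0.01% of my input is recovered from inside cells, rare outside survivors could dominate my plates. The figure may not transfer, so I will treat full inocula without macrophages at 0.25, 0.5, 1 and 2 mg/mL for 30 minutes, wash, and plate everything. I want the lowest dose that repeatedly yields nothing. If this isolate is cytotoxic, I will also drop the spin, since damaged macrophages admit gentamicin.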